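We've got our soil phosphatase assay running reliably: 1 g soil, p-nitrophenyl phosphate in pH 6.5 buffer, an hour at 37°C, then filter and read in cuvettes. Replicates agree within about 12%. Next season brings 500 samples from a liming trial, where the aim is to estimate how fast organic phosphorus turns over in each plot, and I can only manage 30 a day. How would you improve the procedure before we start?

I'd first change what you measure, because this assay can't give organic phosphorus turnover. It measures potential activity with excess artificial substrate, whereas field turnover often depends on substrate availability. Buffering at 6.5 also removes the pH difference that liming creates.

1. For turnover, use phosphorus-33 isotope dilution on perhaps 20 to 30 samples spanning lime rates and field replicates, ideally with an experienced lab. This estimates gross mineralisation under incubation conditions. Without isotopes, follow organic, microbial and resin phosphorus plus plant uptake as indirect evidence.
2. Keep phosphatase as a supporting indicator for all 500. Run pH 6.5 and, on a subset, pH 11 and unbuffered assays, since liming tends to favour alkaline over acid phosphatase.
3. For throughput, blend 1 g soil in 10 mL water and dispense stirred slurry into deep-well plates in triplicate with wide-bore tips. Keep your final reagent concentrations and incubation, stop with calcium chloride and NaOH, centrifuge, and read at 405 nm. Around 100 samples daily is realistic.
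4. Include soil blanks and a reference soil on every plate, and check p-nitrophenol recovery at each lime rate.

Before the season, compare plates with cuvettes on 20 soils and settle on one storage method, avoiding air-drying.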